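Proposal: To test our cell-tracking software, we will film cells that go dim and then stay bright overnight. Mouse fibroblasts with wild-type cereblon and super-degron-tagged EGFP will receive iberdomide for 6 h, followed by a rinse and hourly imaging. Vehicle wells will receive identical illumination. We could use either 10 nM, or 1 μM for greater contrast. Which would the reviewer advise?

Review: Photobleaching comes to mind first, but your identically illuminated controls will measure it. More important is that your benchmark assumes a clean release from suppression. Pushing a nearly saturated response harder buys little depth and can spoil the release, possibly because some of the agent lingers.

With the larger dose, cells that you have labelled as staying bright would really dim again, and you would penalise the software for reporting it.

Use 10 nM. Even with mouse cereblon it acts almost as fast, leaving 11–16% of the signal against about 5–9% at 1 μM. It also allows a return to roughly 70% within 3 h that persists at 24 h. After 0.1–1 μM, the 3 h rise gives way to a fall by 6 h, which a second wash does not cure. Set your brightness threshold for partial restoration, and verify the signal against washed vehicle wells at 0, 3, 6 and 24 h before scoring the software.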